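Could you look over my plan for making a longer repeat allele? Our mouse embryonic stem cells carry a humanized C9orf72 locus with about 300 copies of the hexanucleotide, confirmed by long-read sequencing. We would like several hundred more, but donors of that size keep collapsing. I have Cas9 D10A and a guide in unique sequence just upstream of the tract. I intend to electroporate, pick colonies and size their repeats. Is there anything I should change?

Clones with longer tracts arise when cells repair damage beside a repeat, plausibly by copying it out of register. The most useful kind of damage depends on the repeat. At the FXN and TCF4 triplets, nicks may yield nothing, and a double-strand break from wild-type Cas9 is the better starting point.

Your tract is the C9orf72 hexanucleotide, so that concern does not apply. Nicking there gives several expansions for each contraction, whereas cutting often causes contractions and deletions. Go ahead with D10A.

Electroporate as planned and subclone untreated cells alongside. Pick colonies after about ten days, and run PCR across the repeat next to parental DNA. Do not count a missing band as a gain, since a primer site may have been lost. Confirm length, purity and mosaicism with long reads, and sequence both flanks.

Results differ among laboratories, so measure the expansion fraction p on your first plate. For a 95% chance of at least one expanded clone, pick ln(0.05)/ln(1−p) colonies.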